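When two things feed one score, a group with more of either scores higher. Psychologists count choices of the poorer of two options as exploration. Once rewards are swapped, however, the poorer option is the former favourite, so people with stubborn habits appear adventurous. Testing more people only makes the mistake more precise.

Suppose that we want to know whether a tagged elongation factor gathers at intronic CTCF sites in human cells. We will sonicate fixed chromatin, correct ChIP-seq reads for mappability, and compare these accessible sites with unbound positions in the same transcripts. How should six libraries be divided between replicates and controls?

These groups also differ in a second contributor to the score. As habit adds choices without exploration, easy DNA recovery adds reads without binding. Input chromatin alone can rise two- to threefold at such sites, probably because they are open, so every replicate could suggest recruitment falsely, even with flat IgG and unbound profiles.

A sensible division is three ChIPs and three matching inputs, sequenced to similar depth. In each bin, compare ChIP reads per input read between test and control sites by Fisher's exact test. If the ratio is higher at CTCF sites, check that an input dip is not responsible. Even a true excess can be artifactual, particularly in heavily transcribed genes, so require it to disappear with the same antibody in untagged cells.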